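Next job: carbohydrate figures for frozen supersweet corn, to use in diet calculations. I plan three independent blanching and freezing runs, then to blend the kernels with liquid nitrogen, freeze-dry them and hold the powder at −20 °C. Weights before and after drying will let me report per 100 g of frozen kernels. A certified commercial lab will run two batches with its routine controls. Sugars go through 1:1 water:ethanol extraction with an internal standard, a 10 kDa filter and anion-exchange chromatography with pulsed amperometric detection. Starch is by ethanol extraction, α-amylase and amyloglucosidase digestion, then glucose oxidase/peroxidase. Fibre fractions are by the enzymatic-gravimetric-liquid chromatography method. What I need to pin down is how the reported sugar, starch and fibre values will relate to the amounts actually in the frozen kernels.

The reported values should match the amounts in the frozen kernels within ordinary analytical error, and be suitable for diet calculations.

The main question is whether the kernels' own enzymes could convert sucrose or starch during preparation, particularly in 50% ethanol, which does not reliably stop them. That would require appreciable surviving activity. Blanching removes most of it, and liquid nitrogen grinding, freeze-drying and dry storage at −20 °C give any remainder little opportunity. Sugars leached during blanching are already absent from the product I want to describe.

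The methods suit the material. Sucrose, glucose and fructose dissolve readily and pass the 10 kDa filter. The ethanol wash removes free sugars before starch digestion, so they are not counted twice. Any overlap between resistant starch and fibre should be small per 100 g of this low-starch corn.

I will multiply each as-received powder result by the ratio of dried to frozen weight, express starch as polymer (released glucose × 0.9), and report the mean and spread across the three runs.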